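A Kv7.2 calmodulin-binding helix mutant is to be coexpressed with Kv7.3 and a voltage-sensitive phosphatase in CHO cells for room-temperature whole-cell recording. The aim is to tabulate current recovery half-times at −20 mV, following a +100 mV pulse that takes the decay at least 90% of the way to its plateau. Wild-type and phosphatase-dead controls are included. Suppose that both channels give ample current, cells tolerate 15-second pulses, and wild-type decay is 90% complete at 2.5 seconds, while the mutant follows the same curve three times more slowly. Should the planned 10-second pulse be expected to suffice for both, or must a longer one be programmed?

Wild-type decay reaches 90% at 2.5 seconds, so the same curve stretched threefold reaches it at 7.5 seconds. A 10-second pulse leaves the mutant 2.5 seconds to spare. This does not depend on the decay being exponential, although if it were, the mutant would be about 95% complete and the wild type essentially at its plateau.

Does it matter that the two channels finish at slightly different points? The stated requirement is at least 90%, which both meet. With recovery measured from the current remaining after the pulse, a simple exponential would have the same half-time regardless of that starting point. Recovery driven by PIP2 resynthesis can be sigmoidal, so some dependence is possible, but the criterion already accepts a residual of this size. A common pulse also gives both channels the same duration of phosphatase activation.

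Could differences between cells use up the margin? Phosphatase expression varies, and some cells will decay more slowly than others. A mutant cell would have to take over a third longer than the stated time to fall short. That is possible for an individual cell, but nothing given suggests such a spread, and it does not alter the expectation for the construct.

Are the timings being borrowed from different conditions? They are supplied for these two channels in this preparation, so there is no evident extrapolation across voltage, temperature or cell type. Ample current makes it unlikely that the mutant's plateau is obscured by noise, and the phosphatase-dead control will reveal changes caused by prolonged depolarisation alone. Tolerance of 15 seconds shows that 10 seconds is within what the cells can bear, without providing a reason to use more.

The planned 10-second pulse should be expected to suffice for both channels, and a longer one need not be programmed.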